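Until enough time has passed, a long lag and a complete failure give the same trace. Enzymes that burst bacteria illustrate this. The normal enzyme clears a cloudy suspension promptly, whereas an impaired version may do little for an hour and then clear it quickly, possibly because wall damage must accumulate. Any run timed for the prompt case will call the delayed one inactive.

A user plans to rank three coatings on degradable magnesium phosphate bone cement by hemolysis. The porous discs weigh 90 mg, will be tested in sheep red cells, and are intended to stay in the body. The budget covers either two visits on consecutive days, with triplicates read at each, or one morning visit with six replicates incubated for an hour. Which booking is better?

We recommend looking first at whether a sample will still be changing when measurement stops, since its effects may then lie ahead. This cement will be. As with the impaired enzyme, an uneventful first hour could precede extensive bursting, though the mechanisms need not be related. Extra replicates would only make a false tie more convincing.

Reactive silicate scaffolds can tie at one hour and show large, very different amounts of lysis at 24 hours. Whether this cement does so needs checking, so book two visits. Start separate 1-hour and 24-hour tubes together at 37 °C, each set with saline controls, water controls and cell-free disc blanks. Report both, and rank on the later set.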